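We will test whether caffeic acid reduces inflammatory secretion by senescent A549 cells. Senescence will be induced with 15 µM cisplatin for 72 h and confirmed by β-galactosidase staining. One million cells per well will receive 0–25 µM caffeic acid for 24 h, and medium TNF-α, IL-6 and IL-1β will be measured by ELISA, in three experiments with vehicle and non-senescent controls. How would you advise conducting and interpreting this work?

My first question is whether treated and vehicle wells will contain the same number of living cells. If caffeic acid killed senescent cells, cytokines would fall without any change in secretion per cell. But a 30% fall would need roughly that much cell loss, and 25 µM for a day is a mild exposure for A549 cells, which have strong antioxidant defences. I think substantial killing is unlikely, and an endpoint count will confirm it. I'd avoid MTT, which caffeic acid can reduce directly.

The non-senescent controls differ in another way, because they keep dividing while the senescent cells do not. That could skew the comparison by up to roughly twofold, so I'd normalise to viable cell counts. It doesn't undermine the main comparison among equally senescent wells.

I also wonder whether samples and ELISA standards behave alike, since only samples contain caffeic acid. In a sandwich assay it is washed away before the peroxidase step, so I expect little interference, and one spiked standard would settle it.

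I'd go ahead. I'd wash out cisplatin, allow a few days for the secretory phenotype to develop, confirm arrest alongside β-galactosidase, and plate equal viable numbers. Then I'd add freshly prepared caffeic acid in equal volumes of fresh medium with matched solvent, collect and clarify at 24 hours, and count the cells. IL-6 should be the most informative, since TNF-α and IL-1β may sit near the detection limit. I'd read a dose-dependent fall against senescent vehicle wells, with counts maintained, as reduced inflammatory secretion, though not as reversal of senescence.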